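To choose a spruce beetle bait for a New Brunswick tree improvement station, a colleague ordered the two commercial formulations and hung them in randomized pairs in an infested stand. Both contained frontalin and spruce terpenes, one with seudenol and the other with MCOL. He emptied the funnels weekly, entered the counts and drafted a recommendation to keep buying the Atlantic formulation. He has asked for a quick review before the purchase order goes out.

The layout is sound, but the most promising bait was never on offer. Both products assume that frontalin is necessary, and neither combines MCOL with seudenol. Eastern spruce beetles' own emissions are better represented by those two compounds together, without frontalin. With spruce terpenes added, that recipe can outcatch the Atlantic formulation by a factor of roughly four to ten. No reanalysis of his counts can recover a missing treatment.

He should postpone the bulk order and run four baits: the two products, the locally based recipe, and that recipe with frontalin restored. Ten randomized complete blocks, with equal terpenes and at least 15 m between traps, should suffice. After separating out eastern larch beetles, he should analyze trap totals by Poisson regression with a random block effect, check dispersion, test lure by likelihood ratio and make Tukey-adjusted comparisons.

The advantage has had little testing across sites, so his own result should decide the purchase. He should not describe frontalin as inhibitory unless restoring it lowers the catch.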